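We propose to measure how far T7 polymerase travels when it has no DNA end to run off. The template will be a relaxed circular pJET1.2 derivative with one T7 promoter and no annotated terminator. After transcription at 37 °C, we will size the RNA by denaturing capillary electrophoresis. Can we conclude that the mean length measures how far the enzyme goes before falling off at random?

Start with how each length arises. On a circle, a polymerase that keeps going must reach the replication origin. On this relaxed plasmid, some T7 transcripts end there.

Let d be the distance from the transcription start to that endpoint, f the fraction of molecules ending there on the first pass, and M the mean length of all the others. Then:

Mean length = f × d + (1 − f) × M.

Moving the origin moves d, so the mean depends on plasmid layout and cannot be read as random falloff alone. On the template linearized beyond the origin, f is roughly one half, though the circle's value need not match.

To locate the endpoint, cut separate samples just before the origin and at two sites beyond it. Transcribe, treat with DNase, and compare sizes. Look for a shared short product from both longer templates that maps inside the origin and gives way to a slightly shorter run-off with the early cut.

For the travel measurement, first try an origin-free circle, and check its RNA for discrete stops before interpreting the mean.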